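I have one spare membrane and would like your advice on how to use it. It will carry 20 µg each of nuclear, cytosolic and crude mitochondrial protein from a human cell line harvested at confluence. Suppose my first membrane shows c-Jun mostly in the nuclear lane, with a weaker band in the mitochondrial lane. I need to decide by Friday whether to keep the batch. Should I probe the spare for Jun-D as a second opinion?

Spend it on histone H3 and VDAC1. Jun-D shares c-Jun's weakness: in some cultured human cells both are native to mitochondria as well as nuclei, so even two bands would not establish contamination. H3 marks carried-over chromatin, since histones do not package mitochondrial DNA, and VDAC1 shows which fraction holds the mitochondria.

Start at 1:5,000 for anti-H3 and 1:1,000 for anti-VDAC1. A good batch gives strong nuclear H3 and a mitochondrial lane with VDAC1 but no H3. On that result, keep the batch despite the c-Jun band.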